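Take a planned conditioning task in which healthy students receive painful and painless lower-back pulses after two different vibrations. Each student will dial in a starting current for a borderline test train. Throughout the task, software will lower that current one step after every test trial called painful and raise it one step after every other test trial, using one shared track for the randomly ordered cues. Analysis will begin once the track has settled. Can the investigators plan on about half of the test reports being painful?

Write the test sensation as the calibrated sensation plus a shift. When a self-set, just-subthreshold current is held fixed within blocks of this task, that shift makes about three quarters of reports painful.

Here, however, the test answers themselves move the current. With painful probability p and step size s, the expected change per trial is s(1 − p) − sp, which is zero at p = 0.5. The track thus absorbs the shift, whether it comes from control or from context. The investigators should plan on about half across cues and proceed.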